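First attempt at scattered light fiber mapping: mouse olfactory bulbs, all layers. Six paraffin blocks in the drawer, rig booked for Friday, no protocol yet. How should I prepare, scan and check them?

Use Friday as a pilot on one or two blocks, with sections still in paraffin as your first choice. Much of the bulb is gray matter, whose signal can vanish with dewaxing and only partly returns with staining, probably because wax adds refractive index contrast around fine fibers. By Wednesday, cut coronal sections at 5, 10 and 15 µm onto charged slides, four of each, and dry them overnight at 37 °C. Include something with known fibers, ideally corpus callosum or longitudinal nerve.

Keep one set in wax, unbaked and without mountant. On Thursday, bake the rest for an hour at 60 °C, dewax in three five-minute changes of xylene, and rinse twice in absolute ethanol. Air dry one set. Rehydrate the others through 95% and 70% ethanol, keeping one in PBS to coverslip wet on Friday and giving the last a Nissl stain and resin mount to identify layers. The dry and wet sets are fallbacks to compare against wax, though dry sections can be grainy. Resin keeps best but weakens the signal.

Darken the room, clean the glass, and scan the control first. Start with light about 45° from vertical, 24 directions in 15° steps, four to eight frames each, and pixels of about 1 to 3 µm. Lock focus, gain and exposure for each preparation (wax needs much shorter exposures), keeping the brightest tissue below saturation at every angle, and add a longer exposure series for faint layers. Save raw images, dark frames and a diffuser image at each angle to correct uneven illumination.

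Inspect some angular profiles before trusting the colors. A single in-plane bundle gives two peaks about 180° apart, perpendicular to the fibers. Expect the clearest signal in the olfactory nerve layer, running along the surface, and in deep tracts where they lie in the section plane. Glomeruli and plexiform layers will probably be mixed or weak, and dendrites can contribute as well as axons. If the core is blank even in wax, try sagittal sections, since many fibers there run front to back.

Before leaving, rotate one slide by 90° and rescan it. Real orientations follow the tissue, while illumination artifacts stay with the rig. Then cut the remaining blocks using whichever preparation was most repeatable in the faint layers.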